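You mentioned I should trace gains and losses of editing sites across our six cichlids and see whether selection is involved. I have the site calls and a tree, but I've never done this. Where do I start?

Start by building a table with one row per orthologous site and one column per species. Use OrthoFinder to find single-copy genes, align their coding sequences by codon with MACSE, and place your calls on those alignments.

Then return to the reads and score every site in every species as edited, unedited A, another genomic base or unknown. A missing call is not a loss. Reasonable starting rules are to study sites edited at 10% or more in at least one species and require about 50 reads from comparable tissue before calling absence. Check DNA too, because cichlids share many polymorphisms that can mimic editing.

Map gains and losses by parsimony using phangorn in R, leaving ambiguous ancestors unresolved. Incomplete lineage sorting and hybridization are common in cichlids, so check interesting changes against local gene trees.

For selection, ask whether recoding sites are retained more often than synonymous editing sites with similar coverage and editing levels, bootstrapping by gene. Greater retention suggests that selection maintains them. Six close relatives may provide few changes, so pool branches, and if counts are still low, compare editing levels at shared recoding and synonymous sites instead. Take twenty sites through by hand first, which will expose most strand and coordinate mistakes.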